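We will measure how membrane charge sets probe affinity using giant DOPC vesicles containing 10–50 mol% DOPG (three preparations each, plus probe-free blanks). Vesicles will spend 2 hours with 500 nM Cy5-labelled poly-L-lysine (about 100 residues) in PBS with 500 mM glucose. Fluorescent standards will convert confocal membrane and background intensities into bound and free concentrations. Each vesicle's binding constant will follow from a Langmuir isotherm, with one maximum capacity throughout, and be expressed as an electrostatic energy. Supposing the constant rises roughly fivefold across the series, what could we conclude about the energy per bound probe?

Taken at face value, a fivefold rise in the constant means binding is more favourable by RT ln 5, about 4 kJ/mol. That conversion depends on capacity really being the same at every composition.

For polylysine, this is unlikely. A chain with about 100 positive charges binds many anionic lipids at once, and adsorption tends to stop once the surface charge is roughly compensated. Going from 10 to 50 mol% DOPG could therefore raise capacity about fivefold, which is as large as the whole effect. Such a multivalent probe may also be near saturation at 500 nM, where the signal says little about affinity.

One probe concentration cannot separate these two quantities, and fixing capacity forces any extra binding into the constant. We should instead titrate each composition from well below saturation to its plateau, check that binding equilibrates, and fit capacity and affinity separately.

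As designed, the result would show that more highly charged membranes bind more polylysine, but it would not establish any change in energy per bound probe.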